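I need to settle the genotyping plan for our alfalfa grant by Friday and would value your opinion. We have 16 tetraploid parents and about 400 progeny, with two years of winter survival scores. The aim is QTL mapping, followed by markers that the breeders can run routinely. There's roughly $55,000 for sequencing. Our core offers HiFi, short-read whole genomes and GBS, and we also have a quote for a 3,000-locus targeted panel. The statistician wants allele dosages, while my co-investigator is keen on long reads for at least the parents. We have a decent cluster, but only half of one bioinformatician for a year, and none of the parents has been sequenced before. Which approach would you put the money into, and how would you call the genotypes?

I'd put the money into the targeted panel for all progeny and parents. At around 60 to 100x per locus it supports dosage calls, suits your staffing and carries straight into breeding. GBS is only preferable if the panel proves uninformative, so pilot the parents in duplicate first.

Call dosages from read counts with updog or polyRAD, map with MAPpoly, and use polyqtlR for individual families, or PolyOrigin and diaQTL for connected crosses. Check family sizes, since 400 progeny spread thinly will limit power.

Sequence the parents with short reads at about 50 to 60x, and reserve roughly $10,000 for converting and validating KASP markers. Offer your co-investigator HiFi on two to four key parents once QTL emerge. Sixteen tetraploid assemblies would swamp half a bioinformatician.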